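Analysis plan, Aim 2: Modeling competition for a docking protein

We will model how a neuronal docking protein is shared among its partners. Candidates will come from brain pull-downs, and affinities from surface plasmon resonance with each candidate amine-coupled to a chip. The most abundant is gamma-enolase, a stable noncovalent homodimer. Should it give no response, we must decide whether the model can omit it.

Enolase will have been tested only as a dimer. Immobilized commercial glutathione S-transferase, also dimeric, binds truncated prostacyclin synthase only once a pH pulse halves its surface signal. If enolase behaves similarly, omission could remove a real competitor.

After a blank, we will briefly pulse enolase and an unrelated dimer with acid, verify that both signals halve, and inject bait and an unrelated protein separately. Concentration-dependent binding confined to enolase and bait will prompt testing of a folded monomer made without acid. If that binds specifically, we will model monomeric enolase as a partner.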